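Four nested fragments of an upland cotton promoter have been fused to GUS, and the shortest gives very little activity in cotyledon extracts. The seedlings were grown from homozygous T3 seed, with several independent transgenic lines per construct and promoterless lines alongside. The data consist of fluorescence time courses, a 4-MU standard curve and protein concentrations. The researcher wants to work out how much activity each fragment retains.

Fluorescence tracks 4-MU, which accumulates in proportion to enzyme amount and time. In transient assays, enzyme amount also depends on bacterial delivery and infection stress, which is why one chooses LBA4404 for signal or EHA105 with Tween 20 for gentleness. These seedlings inherited their reporters, so neither factor enters.

The ordinary calculation therefore holds. Convert fluorescence using the standard curve, then take net activity = 4-MU formed/(minutes × mg protein) − promoterless activity. Average across independent lines to allow for insertion effects, and divide by the full-length mean. A consistently low value indicates a weak fragment.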